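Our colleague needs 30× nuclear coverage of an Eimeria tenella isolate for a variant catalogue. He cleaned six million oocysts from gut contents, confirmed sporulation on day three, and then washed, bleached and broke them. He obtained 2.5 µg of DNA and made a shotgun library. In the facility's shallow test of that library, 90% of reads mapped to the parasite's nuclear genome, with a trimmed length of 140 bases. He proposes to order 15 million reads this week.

His proposal is sound, and he should place the order.

Extraction on day three causes trouble when host and bacterial DNA has come through cleaning. Such DNA can take up nearly a whole run, and the remedy is to hold the oocysts in dichromate at room temperature for about five weeks, during which it probably decays. Here, however, nine reads in ten from the actual library already map to the parasite nucleus. There is very little foreign DNA to remove, and organellar DNA should account for a good part of the remainder. Storage could hardly improve on this.

He can follow the ordinary procedure.

1. Record the yield against the oocyst count. At about 0.5 µg per million sporulated oocysts, six million could supply 3 µg. His 2.5 µg fits within that amount and agrees with the mapping result.

2. Calculate depth as read count × trimmed length × nuclear fraction ÷ genome size. For this order, 15 million × 140 × 0.90 ÷ 53 million gives about 36×. Reaching 30× takes about 12.6 million reads, so he has some margin for duplicates and filtering.

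3. Confirm whether the facility quotes individual reads or read pairs, because the calculation counts individual reads.

4. Sequence the library that was tested. Its measured fraction applies to this preparation, and another harvest would need its own check.

5. Trim and map the full data, and verify that the nuclear fraction remains near the test value. Classify the unmapped reads to see what else is present.

6. Inspect the achieved depth across the genome and call variants with the usual quality filters. If filtering leaves him slightly short of his target, he can request more reads from the same library.

Nothing in these data justifies collecting new oocysts or delaying the catalogue.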